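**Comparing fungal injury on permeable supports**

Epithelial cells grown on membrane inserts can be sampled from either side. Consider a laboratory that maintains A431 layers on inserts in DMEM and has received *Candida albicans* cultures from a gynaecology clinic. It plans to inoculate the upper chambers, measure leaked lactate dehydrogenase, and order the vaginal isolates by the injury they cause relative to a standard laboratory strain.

The infection medium must let the fungus make hyphae, since these drive injury. In serum-free DMEM, most vaginal isolates remain yeasts or short germ tubes and may cause no reproducible leakage, although the highly filamentous standard strain still does.

Therefore, fill both chambers and prepare the inoculum with RPMI-1640 lacking serum and phenol red. Apply one yeast for every hundred epithelial cells and sample 24 hours later. Because this dose was established in ordinary wells, verify on inserts that several clinical isolates filament and consistently raise leakage above the uninfected level.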